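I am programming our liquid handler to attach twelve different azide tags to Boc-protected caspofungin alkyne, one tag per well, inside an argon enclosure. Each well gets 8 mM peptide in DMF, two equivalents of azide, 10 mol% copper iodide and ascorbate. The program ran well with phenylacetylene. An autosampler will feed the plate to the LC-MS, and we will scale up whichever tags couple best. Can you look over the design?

Premix your copper stock with 2,2′-bipyridine so that every screening well receives a ligand. Caspofungin can apparently retain copper through its hydroxyls and amides despite Boc protection. Your phenylacetylene run could not reveal this, and you might reject good tags because their wells had no active catalyst.

Program 0.2 equivalents of copper iodide, 0.2 of bipyridine and 0.4 of sodium ascorbate as trial settings. Read the plate after two hours at room temperature, and take slow reactions to 60°C in sealed wells. For each tag, add its mass to the peptide's and extract the singly and doubly charged product ions. Track alkyne loss as well.

The benefit is not well established, varies between labs and may depend on the azide. Measure it by giving each tag a matching well with equal copper and no ligand.

Also include phenylacetylene wells with and without peptide. Failure only with peptide suggests sequestration, so screen more complex, TBTA or THPTA next. Failure of both means you should inspect the stocks and the argon supply.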